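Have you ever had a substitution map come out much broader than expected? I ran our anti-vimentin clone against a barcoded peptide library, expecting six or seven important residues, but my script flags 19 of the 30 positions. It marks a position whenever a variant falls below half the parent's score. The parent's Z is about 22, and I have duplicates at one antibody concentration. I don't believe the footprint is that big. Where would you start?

I'd start with the calling rule, which is a common reason for an overly broad map. If you have many substitutions per position, flagging on any single one gives each position many chances to fail. With a parent Z of 22 and only duplicates, ordinary scatter can push harmless variants below 11. Flanking changes can also shift Z substantially in either direction without touching a contact, so even a reproducible drop in one variant isn't enough.

Make a heatmap of position against substituted residue, using background-normalised enrichment relative to the parent, and view each replicate separately. Real contacts should be sensitive to most substitutions in both replicates and cluster together. Scattered hits that disagree between duplicates suggest noise, so remove variants with poor input or buffer-only counts. A stripe for one amino acid suggests a general residue effect. In PepSeq-type assays, a lone cysteine tends to lower enrichment wherever it is introduced, possibly through disulfide formation, so count how many of your 19 flags rest on cysteine alone. Proline can also give a stripe through backbone conformation.

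Next, check the reference. If the parent is a single barcode that happened to read high, everything else will look impaired. Non-cysteine variants at the far ends, or in any clearly irrelevant stretch, should centre on the parent's value. If they sit at 60 or 70% of it, use their median as the baseline.

Then call positions on the median substitution effect, leaving out cysteine and proline, and require agreement between duplicates. Look separately at positions that tolerate only conservative changes. If this is an alanine-only scan, you can't take that median, so lean on replicate agreement and the size of each drop.

If the map is still broad, rerun in triplicate at your current antibody concentration and at roughly fivefold above and below it. Under limiting conditions, small affinity losses can look large, whereas essential residues should stay sensitive at the higher concentration. Truncations from both ends, tested as synthetic competitors if necessary, give you an independent boundary.

Keep one real possibility in mind: much of vimentin is helical. Sensitivity recurring every three or four residues, with broad proline effects, would suggest that the antibody binds one face of a helix and that other positions help maintain its shape.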